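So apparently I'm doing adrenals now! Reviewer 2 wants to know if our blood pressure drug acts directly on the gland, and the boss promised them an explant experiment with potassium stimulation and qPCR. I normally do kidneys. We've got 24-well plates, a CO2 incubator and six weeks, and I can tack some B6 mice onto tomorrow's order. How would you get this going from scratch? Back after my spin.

Add six female B6 mice, 8 to 10 weeks old, for a pilot, and get potassium working before trying the drug. Stick with females, since male fragments may not induce Cyp11b2, at least with a brief, modest potassium rise, leaving nothing to inhibit.

- Trim off fat, quarter the adrenals, and spread each mouse's pieces across conditions.
- Rest them for an hour in 0.5 mL serum-free DMEM/F12 per well (already about 4 mM potassium).
- Compare basal with 10 mM potassium for six hours, adding matching NaCl to controls.
- Measure Cyp11b2 and Nr4a2, plus Dab2 to check glomerulosa content. Freeze the medium for aldosterone ELISA.

Then use six to eight females for vehicle or drug, each with and without potassium, pretreating for an hour near the free plasma concentration. Each mouse is one replicate. If induction is weak, try overnight potassium-deficient chow (benefit untested), then 3 and 24 hours, with H295R cells as your fallback.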